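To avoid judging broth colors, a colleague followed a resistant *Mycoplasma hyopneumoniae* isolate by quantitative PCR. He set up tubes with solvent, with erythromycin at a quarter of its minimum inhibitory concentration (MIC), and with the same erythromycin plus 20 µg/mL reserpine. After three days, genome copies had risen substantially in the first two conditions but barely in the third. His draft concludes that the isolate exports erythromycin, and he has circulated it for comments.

The detail that matters is 20 µg/mL reserpine in this particular species. That amount is familiar from other mycoplasmas, but it restricts *M. hyopneumoniae* growth without any antibiotic. Cells that multiply slowly make fewer genomes as well as less acid, so switching to PCR does not remove the problem. With no tube containing reserpine alone, he cannot tell how much of the difference involves erythromycin at all.

I recommend rebuilding the experiment around 5 µg/mL. Growth can be normal at that level while some macrolide MICs still drop by a factor of several hundred. Experience with it is confined to closely related laboratory strains, so he should verify it as follows.

1. Prepare cultures near 10⁶ CFU/mL containing 0, 5, 10 and 20 µg/mL reserpine. Omit erythromycin and equalize the DMSO.
2. Inspect them as the control changes color, at around 48 hours. Retain the highest concentration that keeps pace. A tube that catches up later has failed, and 10 µg/mL cannot be presumed safe. If all fail, extend the series downward.
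3. Follow that concentration and the solvent control for four days, plating daily on drug-free agar. Do this for his isolate and a susceptible strain, and require superimposable curves. PCR cannot replace these counts because it also detects DNA from dead cells.
4. Repeat the original experiment with four conditions: solvent, reserpine, erythromycin and both compounds. If pressed for time, he can run it at 5 µg/mL during the tolerance checks.
5. Run full erythromycin dilution series too, and divide the MIC without inhibitor by the MIC with it. Look for a value of at least four in independent repeats.
6. Sequence domain V of the 23S rRNA gene. A mutation at position 2058 (*E. coli* numbering) can leave resistance high and the shift only two- to fourfold, or absent.

If the effect survives at a dose that spares growth, he may write that it supports efflux through an unidentified pump. If it disappears, efflux remains possible but unproven.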